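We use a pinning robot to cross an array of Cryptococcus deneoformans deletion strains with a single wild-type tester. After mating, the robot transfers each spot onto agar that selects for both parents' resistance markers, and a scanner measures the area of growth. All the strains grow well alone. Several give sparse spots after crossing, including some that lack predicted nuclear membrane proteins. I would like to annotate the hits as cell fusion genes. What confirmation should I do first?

Your hits include nuclear membrane proteins, in a species whose nuclei often unite right after the cells do. Those strains may fuse perfectly well and leave products that grow poorly. The scanner sees the combined effect, so repinning would only reproduce the ambiguity. Neither a wild-type tester nor the capacity to make dikaryons protects you: losing the karyogamy gene KAR5 on just one side can lower recovery three- to fourfold.

Start with the decisive test. Cross each hit and the wild-type control with a fluorescent tester. After 24 hours, find about 100 pairs connected by conjugation tubes and count those in which both cells glow. Calculate F = mutant fused fraction / wild-type fused fraction.

Next, establish nuclear timing in your background using parents with differently colored nuclei. Accept karyogamy only when one nucleus shows both colors, because unisexual growth also generates monokaryons.

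Then replace spot areas with colony counts. Set up control, one-mutant and two-mutant crosses side by side, and obtain F for the two-mutant crosses too. Spread a pilot dilution series, including three to four times your normal input. For each cross, take the dilution-corrected ratio of double-resistant colonies to colonies without drugs. Calculate R = mutant ratio / wild-type ratio.

Finally, annotate from the comparison. Reserve "cell fusion" for hits with low F, as you would expect when both parents lack PRM1. Describe hits with normal F and low R as having a probable defect after fusion. For these, R/F is a rough measure of relative outgrowth, as long as they form pairs as readily as the control.

See whether those hits build up products with unfused nuclei, and track single products if you can, since neither ratio demonstrates arrest or death. The expected size of the drop comes from few strain backgrounds, so include a kar5 strain to calibrate it in yours.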